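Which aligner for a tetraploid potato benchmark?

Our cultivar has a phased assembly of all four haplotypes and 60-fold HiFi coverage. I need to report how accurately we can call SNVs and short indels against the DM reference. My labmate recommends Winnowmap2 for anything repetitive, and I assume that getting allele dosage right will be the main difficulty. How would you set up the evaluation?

Dosage matters, but sequence that DM lacks can do more damage. Reads from it have nowhere correct to go, so they pile onto similar repeats and generate false variants. They can reach mapping quality 60 inside your confident regions, which means the usual filters miss them.

Use minimap2 as the baseline. Winnowmap2 is its equal on human data, but you should expect a lower F1 in a structurally divergent plant. That ranking rests on few samples, and minimap2-derived truth could bias it, so include both.

1. Align each haplotype to DM with minimap2's asm20 preset, which suits potato better than asm5. Take truth variants from regions that align one-to-one in all four. For any diploids you add, check truth variants against read k-mers, aiming for over 99% support.

2. Run GATK HaplotypeCaller at ploidy 4. Discard calls with quality by depth under 2, or under 5 for single-base indels. Avoid diploid-trained DeepVariant, which can miss over half the single-copy alleles.

3. At several depths, calculate precision P, recall R and F1 = 2PR/(P+R) for each aligner. Separate SNVs from indels, and finding an allele from getting its dosage right.

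4. Inspect the mistakes. Correct alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts. Clumps of false SNVs alongside high recall suggest misplaced reads.

5. Test that last explanation directly, because this is the most informative step. Simulate about 10-fold and 30-fold coverage from your assembly, recording each read's source. Keep reads with more than half their bases from one-to-one regions, rerun everything, and compare with the unfiltered simulation. If misplacement is to blame, precision will recover and stop falling with depth, though recall may slip.

6. If so, try a closer reference, tighter masks or a pangenome with similar haplotypes. These are unproven remedies, so repeat the benchmark afterward.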